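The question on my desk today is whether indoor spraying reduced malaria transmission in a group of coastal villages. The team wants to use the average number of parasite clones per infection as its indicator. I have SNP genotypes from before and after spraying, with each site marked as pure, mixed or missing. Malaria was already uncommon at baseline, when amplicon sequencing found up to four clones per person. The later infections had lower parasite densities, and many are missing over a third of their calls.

Those missing calls in the later round worry me. With a generous maxCOI, THE REAL McCOIL's categorical method can give patchy, wholly homozygous samples very high counts, and a few could hide a real decline. I will use the locally supported cap of 4, with M0 inside it, raising it only if capped samples have heterozygosity supporting more clones. This failure is known from simulations and its cause is unsettled, so I will vary caps and starting values, treat jumps in homozygous samples as artifacts, and report whether the before-and-after difference holds.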